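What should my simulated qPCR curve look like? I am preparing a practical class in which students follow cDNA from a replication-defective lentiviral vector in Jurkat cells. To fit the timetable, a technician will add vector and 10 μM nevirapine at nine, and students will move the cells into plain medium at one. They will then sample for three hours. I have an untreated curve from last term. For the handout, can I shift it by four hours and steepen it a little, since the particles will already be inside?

Draw it flat or gently rising, shallower than the start of last term's curve, and label it a prediction. Put late cDNA further below its control than early cDNA. Plain medium does not ensure that synthesis resumes promptly.

The relative rate is roughly 1/(1 + C/K), where C is the remaining drug and K is about 0.1 μM. Just 1% carryover would therefore halve it. Particles may also decay while waiting, although allowing for decay alone can still overestimate recovery. The cause is unsettled, and the limited evidence concerns 293T cells, so yours could do better.

Rehearse before printing the handout. Keep one culture drug-free, treat one as planned and leave one in drug throughout, spinning and resuspending all three alike. Assay both products at one o'clock, hourly thereafter and the next morning. Plot everything against one untreated reference. Compare the afternoon slope with the untreated culture's initial rise, using the always-treated culture to recognize leakage.

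If the afternoon is flat, try extra washes, less drug or a shorter hold, and measure again.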